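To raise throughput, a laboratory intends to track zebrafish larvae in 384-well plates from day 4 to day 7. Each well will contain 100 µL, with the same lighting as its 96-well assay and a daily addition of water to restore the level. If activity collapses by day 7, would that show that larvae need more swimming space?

Model answer: No. Shrinking an open vessel can also change the fraction of its contents that evaporates. The larger that fraction, the further solutes concentrate before each refill dilutes them. Losing 20 µL here would raise salinity by 25%.

Such swings might depress activity, and confinement would wrongly get the blame. This is plausible but unproven.

In 650 µL wells, larvae of these ages tolerate sealing despite the apparent oxygen risk, and reportedly outperform refilled larvae, possibly because salinity is stable. Smaller wells hold less oxygen, so they need a monitored pilot. Fill to the rim, dry the rims, apply optical adhesive film, and exclude wells with bubbles or leaks. Compare siblings in sealed and refilled plates of both sizes. Sustained activity in small sealed wells would show that space suffices, whereas another collapse would leave both space and oxygen in question.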